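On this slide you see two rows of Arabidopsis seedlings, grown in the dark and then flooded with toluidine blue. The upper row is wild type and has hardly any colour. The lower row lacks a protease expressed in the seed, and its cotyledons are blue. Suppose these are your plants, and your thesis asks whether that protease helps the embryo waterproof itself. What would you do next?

You would open some seeds. These seedlings have been expanding for days, and their barrier could have given way during that time. A mutant can look just like this even though its embryos stain like wild type.

Now, which seeds? This is the choice that decides the experiment. By heart stage the cuticle appears continuous, but dye still goes straight through. Permeability starts to decline only around mid torpedo and continues declining afterwards. So you want embryos that have finished expanding and have yet to dry. Mark flowers as they open, stain a wild-type age series to locate that window, and make sure your mutant is equally advanced.

Ease the embryos out under a dissecting microscope and put the unharmed ones in little baskets. They get sixty seconds in 0.05% weight per volume toluidine blue with 0.4% Tween 20 by volume, then five generous rinses. Count plenty, because half or so may stay pale even with a real defect.

Blue mutant embryos beside pale wild type support your thesis. If both are pale, this slide probably shows something that went wrong later.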